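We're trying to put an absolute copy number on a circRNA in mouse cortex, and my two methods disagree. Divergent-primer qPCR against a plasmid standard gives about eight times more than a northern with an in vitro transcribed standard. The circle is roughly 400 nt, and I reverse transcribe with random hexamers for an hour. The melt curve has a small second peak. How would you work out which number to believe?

I'd provisionally believe the northern. In an hour, reverse transcriptase can travel around a 400 nt circle repeatedly, making several junction copies per molecule. Your second melt peak could be a concatemer product.

1. Run the qPCR products on a gel and sequence any extra band. A product about 400 bp too long supports rolling-circle copying, while a tiny one suggests primer dimers and calls for new primers. Include no-RT and no-template controls.
2. Linearise and requantify the plasmid. Supercoiled standards can amplify late, inflating your estimate severalfold.
3. Fragment the RNA to around 200 nt before reverse transcription, using an amplicon under 100 bp and an identically treated RNA standard. A large fall relative to that standard implicates rolling-circle copying.
4. Settle it with a synthetic circle of the same sequence, gel purified and accurately quantified. Spike a dilution series into RNA from a tissue lacking the circle and run both assays. Trust the method that recovers the input, and use this circle as your standard afterwards.

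The northern could read low if the circle transfers poorly or nicked molecules migrate separately, so check for a linear 400 nt band and make sure the standard contains the whole probe target.

If you can't make the circle, use junction-spanning RNase protection, which avoids reverse transcription. Digital PCR would still count the repeated copies if they become separated.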